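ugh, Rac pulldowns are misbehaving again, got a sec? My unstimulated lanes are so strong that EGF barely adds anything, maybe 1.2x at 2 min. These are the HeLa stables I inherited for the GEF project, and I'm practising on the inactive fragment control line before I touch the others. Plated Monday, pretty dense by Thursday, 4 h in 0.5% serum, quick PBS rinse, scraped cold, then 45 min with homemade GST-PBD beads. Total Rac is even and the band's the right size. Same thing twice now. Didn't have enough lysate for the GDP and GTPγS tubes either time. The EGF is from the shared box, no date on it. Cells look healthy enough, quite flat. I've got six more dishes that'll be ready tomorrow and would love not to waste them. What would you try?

My best bet is that the cells aren't quiet enough: four hours in 0.5% serum is a mild starve, and dense cultures often respond poorly to EGF. Tonight, rinse twice and switch to serum-free medium with 0.1% BSA. If they're already near confluent, split them and wait an extra day, aiming for 60 to 70%.

I'd use two dishes unstimulated, two with fresh EGF at 50 ng/ml for 2 minutes, one with the shared EGF, and one entirely for GDP and GTPγS. Load those controls with 1 mM GDP or 0.1 mM GTPγS in EDTA exceeding your buffer's magnesium for 15 minutes at 30°C, then add magnesium chloride to 60 mM on ice. Blot the inputs for phospho-ERK too.

That should separate the other suspects:

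- If the GDP lane is strong, the beads are binding Rac regardless of nucleotide. Cut back to 10 to 20 µg GST-PBD and 30 minutes, with three good washes. If GDP and GTPγS still look alike, borrow or make a fresh batch.
- If only fresh EGF raises phospho-ERK, the shared stock has gone off. If phospho-ERK is already high without EGF, revisit starvation and handling.
- If the controls and ERK behave but Rac stays high, suspect the line. Flat cells could fit raised Rac activity, so sequence the insert to check that it really is the inactive version. If it contains a DH domain, even a dead fragment might raise the baseline by freeing endogenous GEFs from myosin II, which binds and inhibits them through that domain. This doesn't happen everywhere and may not apply to Rac in HeLa, so compare with identically starved parental or, ideally, tag-only cells before treating the line as neutral.

Take dishes through stimulation and lysis one at a time, adding EGF to the existing medium, since a medium change can itself stimulate them. Lyse in about 500 µl of cold buffer containing 10 mM magnesium chloride, spin for two minutes and go straight onto beads. Keep exposures short, as saturation hides differences.

About twofold is a respectable result. If the baseline drops but the response stays small, try 0.5, 1, 2 and 5 minutes next, because the peak is brief.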